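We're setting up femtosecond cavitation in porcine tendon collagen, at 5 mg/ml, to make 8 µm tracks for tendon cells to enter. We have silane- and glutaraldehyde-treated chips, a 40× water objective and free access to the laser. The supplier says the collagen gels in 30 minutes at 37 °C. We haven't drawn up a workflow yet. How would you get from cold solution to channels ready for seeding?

The supplier's figure tells you when the liquid becomes a gel, whereas your method depends on when that gel can keep a void. Those times need not coincide. An expanding bubble can open a young network only for it to close again as the gas goes, probably because it is not yet fully crosslinked.

If you took 30 minutes as your signal to write, you might seed against sealed tracks and decide that tendon cells won't enter them. Rat-tail collagen at 4 mg/ml does lose its channels when written freshly set, but keeps perfusable 8 µm ones after about a day's ageing. Your preparation may need a different interval.

So don't treat setting as readiness. Begin with a pilot in which gels are set and kept hydrated for 1, 6, 24 and 48 hours, then given identical channels. Let the bubbles disappear, allowing a couple of hours, and check the lumens by confocal reflectance and with 0.5 µm fluorescent beads. Plan provisionally around 24 hours, but settle on the youngest gel that consistently passes beads. Calibrate the dose at that age for each working depth, and bead-test the real chips before adding cells.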